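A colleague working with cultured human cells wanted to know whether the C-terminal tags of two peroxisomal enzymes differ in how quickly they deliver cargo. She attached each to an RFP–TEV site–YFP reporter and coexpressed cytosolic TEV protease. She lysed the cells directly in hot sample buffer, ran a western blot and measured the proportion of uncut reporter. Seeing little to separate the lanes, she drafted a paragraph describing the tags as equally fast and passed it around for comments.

The lysis was careful, but the conclusion needs a different measurement. Counting uncut reporter assumes that imported molecules are safe. Because peroxisomes take up folded proteins with their partners attached, some protease probably travels in on its substrate. Reporter cut inside then runs exactly like reporter cut outside, and very different tags can look equal. Hot buffer stops only the cutting that would occur after harvest.

The position of RFP preserves the information she needs, because it reaches a peroxisome only if import comes before cleavage. She should proceed as follows.

First, she should express CFP-fused protease at several strengths, so that she can compare cells with matched CFP signals. She should confirm that RFP is punctate without protease and diffuse without a tag. Cytosolic RFP in the protease-free control would indicate incomplete or saturated import.

Second, she should grow both lines identically and collect live confocal images with a 100× objective, keeping settings fixed and pixels unsaturated.

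Third, she should mark peroxisomes in the YFP channel, since YFP keeps the tag after cleavage. After background subtraction, mean RFP brightness in those regions divided by mean cytosolic RFP brightness gives B.

Fourth, she should convert brightness to the fraction imported with f = Bv/(Bv + 1 − v). She needs her own estimate of v, the peroxisomal share of cell volume, from mean peroxisome volume times number per unit cell volume. Bright spots can hold little protein: if v is 0.01, a B of 5 means only about 5% imported.

Finally, she should compare f at a shared protease level that leaves RFP measurable in both compartments. The larger value identifies the faster tag, although the percentages themselves are approximate.

Protease entry has not been directly demonstrated. Finding much more RFP inside than her intact band accounts for would support cleavage after import in these cells.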